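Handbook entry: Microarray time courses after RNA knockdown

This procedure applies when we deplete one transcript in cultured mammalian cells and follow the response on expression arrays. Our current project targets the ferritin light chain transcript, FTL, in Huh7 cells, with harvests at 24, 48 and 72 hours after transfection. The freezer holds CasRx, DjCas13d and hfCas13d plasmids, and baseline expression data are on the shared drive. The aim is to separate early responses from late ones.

Use hfCas13d whenever the target is abundant, even if another enzyme depletes it slightly better. Target binding switches on cutting of bystander RNAs, so more target means more active enzyme. DjCas13d can then alter hundreds of genes in both directions, and arrays record this as readily as sequencing does. CasRx also has strong collateral activity.

1. Rank the target in the baseline data. Treat the top 5% of transcripts, where FTL is likely to sit, as risky. No safe cutoff is known, although either high-fidelity enzyme appears acceptable for weak or moderate expression.

2. For an abundant target, start with hfCas13d and change guides if depletion is poor. It usually achieves similar knockdown with far fewer changes. Do not simply use less DjCas13d, because distortion can persist at low activity.

3. Co-express an untargeted fluorescent reporter in a pilot. At 24 to 48 hours, calculate targeting-guide signal divided by non-targeting-guide signal for each enzyme. A reproducible ratio below one suggests collateral cleavage, but a normal ratio does not prove specificity.

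4. Inspect RNA traces for extra bands below 28S rRNA, which are another warning. Never approve an enzyme on integrity alone, since DjCas13d can distort expression without visible rRNA damage.

5. Spend limited arrays on hfCas13d with both guides at each harvest. The non-targeting guide leaves the enzyme inactive, so it cannot subtract DjCas13d artifacts, and replication only makes them more significant.

6. Check whether reporter or Cas13d transcripts fell, using RT-qPCR if the array lacks probes. If both enzymes gave similar knockdown, distrust changes unique to DjCas13d.

7. Confirm key hits without Cas13, because even hfCas13d can cut bystanders when targets are extremely abundant.

This ranking rests on limited transient transfection evidence, and reports from other labs vary. Repeat step 3 for each new cell line, for viral delivery and for tissues.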